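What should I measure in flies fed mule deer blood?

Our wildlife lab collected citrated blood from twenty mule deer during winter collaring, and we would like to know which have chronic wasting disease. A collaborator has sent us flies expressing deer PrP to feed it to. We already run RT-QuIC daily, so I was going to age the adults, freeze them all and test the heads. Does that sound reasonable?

**Best answer:** Keep them alive and measure climbing and lifespan. Head RT-QuIC works after feeding infected brain, but expect it to stay negative after infected blood, even when the flies are declining.

1. Set up your PrP line and a non-PrP line with the same driver. Each gets the unknowns, buffer, and identically stored citrated blood from confirmed infected and uninfected deer.
2. Dilute blood 1:100 in buffered saline and put 250 microlitres on food holding third-instar larvae. Transfer emerging adults to fresh food at 25 °C.
3. Repeatedly tap down three vials of 15 same-age mated females per condition. After a fixed delay, count the top and bottom zones. With N flies, the index is (N + top − bottom)/(2N).
4. Fit each vial's slope against age. Count deaths three times a week and compare by log-rank test.

If only PrP flies decline significantly faster than their uninfected-blood controls, call the deer presumptively positive, whatever the heads show. No effect in either line means not detected. Repeat if both lines suffer, controls fail or climbing and survival conflict. Field accuracy is unknown, so test your rule on blinded known donors and confirm positives in deer tissue.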